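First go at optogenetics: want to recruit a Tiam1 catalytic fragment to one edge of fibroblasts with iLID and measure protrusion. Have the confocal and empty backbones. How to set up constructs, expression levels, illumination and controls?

Start with Venus-iLID-CAAX and Tiam1 DH-PH fused to mCherry and SspB micro (R73Q). Micro gives less dark binding than nano, which is the alternative if recruitment is weak. Check Addgene for the Kuhlman lab's Tiam1 constructs before cloning.

- Transfect anchor and Tiam1 plasmids at about 2:1. The next day, replate on glass coated with 10 µg/mL fibronectin and allow two to three hours for spreading.
- Choose dim cells with cytosolic mCherry and normal shape. Flat, round cells ruffling everywhere have too much Tiam1.
- Find cells using 561 nm only, because Venus excitation and white light can activate iLID.
- Record five minutes of baseline, then scan a 5 µm edge region at 488 nm every five to ten seconds for ten minutes, followed by ten minutes of recovery. Start at 0.1 to 1% power and use the lowest that recruits.
- Illuminate mCherry-SspB without Tiam1 identically as your main control. Add unlit cells and, later, catalytically dead Tiam1.

Expect recruitment within seconds and protrusion within minutes. Measure area gained at the lit versus opposite edge in about 20 cells across three days, ideally outlining cells with a far-red marker.

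If recruitment spreads, lower the power or use a slower-diffusing transmembrane anchor. If cells recruit without protruding, lower basal Rac activity with a few hours in 0.5% serum.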